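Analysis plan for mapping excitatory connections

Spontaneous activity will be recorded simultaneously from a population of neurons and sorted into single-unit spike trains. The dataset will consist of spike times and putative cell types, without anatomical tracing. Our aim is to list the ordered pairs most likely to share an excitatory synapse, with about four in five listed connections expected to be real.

A list drawn straight from the largest lagged mutual information or transfer entropy values could mistake predictable silence for excitation. Anticorrelated pairs, mostly unconnected, can fill the upper tail even when every cell is excitatory.

We will therefore binarize the trains, tabulate source states against subsequent target states, and give each score the sign of n11·n00 − n10·n01, where n counts each combination and 1 denotes firing. We will report the tail's negative share and retain positive pairs only. Excluded pairs will not be labeled inhibitory.

Should timing prove precise and delays variable, exclusion will wait until we have scanned lags in bins near 1 ms and signed each pair at its cross-correlation peak. Otherwise, genuine synapses could be lost.

As a smaller refinement, retained scores will be power-transformed to minimize skewness and regressed on the product of the source's mean outgoing and target's mean incoming scores, omitting the pair itself. Residuals will be thresholded for 80% precision in matched simulations. These will also check the lag scan, which is untested alongside these corrections.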